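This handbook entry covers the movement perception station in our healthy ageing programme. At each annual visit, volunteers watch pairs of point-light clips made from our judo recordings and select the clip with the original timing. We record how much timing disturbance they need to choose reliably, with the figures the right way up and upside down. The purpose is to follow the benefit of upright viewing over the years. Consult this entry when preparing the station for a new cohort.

The essential requirement is that joints belonging to one limb run out of time with each other. Moving complete limbs earlier or later seems more configural, but leaves almost no upright benefit to follow. Such figures probably remain as human-looking as the target, whereas broken limbs create a difference that is easiest to see upright.

1. Strip the head from every figure and retain three random limbs with three joints apiece. Three limbs allow an exactly matched control.
2. Cut a segment of length S, about 1.5 seconds, independently of the target, so that volunteers cannot simply compare identical moments. Leave margins for the shifts.
3. Set k = (W − S)/S, with W the window enclosing the shifted segments, and take three uniform random offsets from −kS/2 to +kS/2. One number now controls difficulty.
4. Shuffle these same three offsets over the joints of each limb in turn, and render each joint at time t plus its offset. This is the decisive step, since it disrupts every limb internally while keeping their mean offsets equal.
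5. Light half the trajectories at once, relocating dots asynchronously after roughly 120 milliseconds, to discourage following a single dot.
6. Staircase k separately for each orientation, always flipping both clips together so that orientation cannot reveal the answer. Divide the fitted inverted 75 percent threshold by the upright one, expecting about two.
7. Run a control with one of the three offsets per whole limb. Expect a ratio around one and a similar inverted threshold. Unequal inverted thresholds point to low-level cues or unmatched perturbation.
8. Use one duration throughout and resist shortening it, because the control requires over twice the viewing time.
9. Pilot both schemes in your age range, since the supporting evidence is small. Pilot again if you adopt single figures, walking or continuously visible dots, for which this comparison is untested.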